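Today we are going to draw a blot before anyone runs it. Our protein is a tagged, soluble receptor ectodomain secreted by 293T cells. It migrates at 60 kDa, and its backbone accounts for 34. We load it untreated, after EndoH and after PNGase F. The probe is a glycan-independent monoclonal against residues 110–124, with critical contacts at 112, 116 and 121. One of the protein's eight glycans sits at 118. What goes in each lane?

Lane one gets a broad band at 60. For lane two, ask what glycans these cells made. A mixture can smear down toward 34, whereas mostly complex glycans hardly move. Either way, EndoH keeps the asparagine, so we may well see a signal.

Now, who drew a thick band in lane three? Replace it with a dashed box at 34, and write "protein present but possibly undetected." PNGase F edits the peptide. Asparagine 118 becomes aspartate, and the antibody faces a negative charge right between its contacts. You may object that 118 isn't critical, but a residue can contribute little to binding and still obstruct it once altered. And "glycan-independent" only tells you that sugar is unnecessary.

This warning rests on slim evidence, and you would need to compare asparagine and aspartate peptides to test the explanation. So run a Coomassie gel and a duplicate tag blot. If both show the protein, an empty lane three means failed recognition. Give PNGase F its own lane too, because at about 35 kDa it can pass for your product on the stain.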